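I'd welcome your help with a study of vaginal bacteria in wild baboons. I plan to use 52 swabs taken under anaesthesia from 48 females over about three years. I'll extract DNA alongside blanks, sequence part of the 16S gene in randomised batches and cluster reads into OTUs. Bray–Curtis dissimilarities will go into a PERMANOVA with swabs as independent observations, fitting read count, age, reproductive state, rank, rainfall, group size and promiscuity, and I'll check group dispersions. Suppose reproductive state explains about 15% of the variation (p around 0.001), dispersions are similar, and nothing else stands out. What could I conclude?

I'll start at the swab, which collects vaginal bacteria along with any faecal, skin or reagent DNA. If bacterial load falls in some reproductive states, background DNA would make up more of those samples and could mimic a community shift. To explain this much variation, though, contaminants would have to be abundant, since Bray–Curtis is driven mainly by common taxa. Vaginal swabs usually yield ample bacterial DNA, the blanks should expose reagent taxa, and randomised batches keep processing from tracking state. I think this is an unlikely explanation.

Extraction and PCR then favour some organisms, clustering merges close relatives, and sequencing discards absolute abundance. Those steps apply across all states, so they mainly limit what I can describe: a taxon's share can rise because others decline.

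At the analysis, I wonder about counting repeat swabs as independent. With 52 swabs from 48 females, only four are extra, and at least 44 females contribute just once. Even if repeats were nearly identical, I can't see so few producing a 15% effect at p around 0.001. Rerunning with one swab per female would be an easy confirmation, and I'd expect little change. For scale, a factor with four states would explain roughly 6% by chance in this sample, so the observed value is comfortably higher, though the raw figure somewhat overstates the effect.

I would conclude that vaginal bacterial composition is associated with reproductive state in this population, accounting for about 15% of the sampled variation. Similar dispersions support a shift in typical composition between states. Hormonal effects on the epithelium, glycogen and pH are a plausible cause, but this largely cross-sectional design doesn't establish that mechanism or track change within females. I also wouldn't conclude that the other predictors have no effect, since modest ones could be missed. Next I'd identify which states and taxa drive the difference.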